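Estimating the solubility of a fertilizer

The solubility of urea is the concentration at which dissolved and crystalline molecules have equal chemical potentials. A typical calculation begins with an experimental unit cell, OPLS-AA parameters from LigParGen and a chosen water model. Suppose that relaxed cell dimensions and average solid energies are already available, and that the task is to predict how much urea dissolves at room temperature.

The prediction requires a reference solid that stays crystalline. LigParGen effectively supplies a different force field from tabulated OPLS-AA, and its urea becomes dense and amorphous, probably through stronger charges. Relaxed dimensions and cohesive energy can conceal this, leaving you calculating solubility for the wrong phase.

Before any free-energy work, simulate about 5 × 5 × 5 cells with each parameter set for at least 10 ns under ambient conditions, scaling the axes separately. Inspect molecular positions and orientations. Proceed only with a model that retains the experimental packing and also gives reasonable solution density and diffusion.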